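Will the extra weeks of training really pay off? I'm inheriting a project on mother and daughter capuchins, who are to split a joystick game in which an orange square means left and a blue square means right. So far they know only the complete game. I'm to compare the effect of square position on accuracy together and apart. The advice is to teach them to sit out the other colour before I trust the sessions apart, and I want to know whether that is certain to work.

No, it isn't certain, and I should expect a partial gain. Retrained brown capuchins on joysticks withhold on roughly a third of no-go trials and few go trials, and they show a compatibility effect alone. Without that training they answer nearly every solo trial. With equally frequent colours, that would hand me 50% accuracy in both positions and an uninformative zero.

Results aren't the same in every lab, so my first job is a table of absolute accuracy and response rates by colour. I anticipate rates near 100% for both.

The lessons themselves are simple. I centre the squares, pay one pellet for correctly moving or staying still, and give a 5 s timeout for mistakes. I stretch the response window from 1 s to 5 s, stepping up after two consecutive 40-trial blocks of at least 80%.

A solo effect afterwards wouldn't prove the paired effect nonsocial, since retraining could itself create it. Still, I need a control capable of showing something. I'll train every constant responder, retest her with lateral squares, and admit her to the comparison once she withholds selectively.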